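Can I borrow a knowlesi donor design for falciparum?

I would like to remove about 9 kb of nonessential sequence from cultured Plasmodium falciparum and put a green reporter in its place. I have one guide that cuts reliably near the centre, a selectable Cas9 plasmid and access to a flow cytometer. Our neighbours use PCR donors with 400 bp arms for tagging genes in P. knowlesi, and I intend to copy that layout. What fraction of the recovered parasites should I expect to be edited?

You will need to measure that fraction, and I would try two arm lengths when you do. Your neighbours' tagging arms presumably sit beside the cut, whereas each of yours will be about 4.5 kb from it.

That difference matters in P. knowlesi. Next to the break, 400 bp is ample, and extra length mainly makes the culture recover sooner. As the arms move outward, the edited proportion of survivors slips gradually. By 5 kb on each side, 400 bp arms yield few edited parasites, and unpredictably, while 800 bp arms bring the proportion back to around half. One central guide can therefore replace about 10 kb in that species, with drug selection on the Cas9 plasmid alone.

This is known for one guide at one dispensable knowlesi locus, and it isn't established for falciparum. Here is how to check it in your parasites.

1. Make two linear donors with the same reporter and the same deletion boundaries. Give one 400 bp arms and the other 800 bp arms. Keep them at your real 4.5 kb distance, since a test beside the cut would answer a different question.
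2. Split a single batch of parasites, and transfect each donor with your working guide. That keeps guide and batch differences out of the comparison.
3. Select both cultures for the Cas9 plasmid in the same way.
4. Let them recover from selection. Donor that has not integrated can give fluorescence early on, so an early count may mislead you.
5. Measure green parasites as a fraction of all parasites in each culture. A bulk junction PCR cannot substitute for this, because a small edited minority can produce a band.
6. Isolate clones from a culture with a useful positive fraction, and genotype them for integration and for loss of the original 9 kb.

Order primers for both donors now, and let the counts after recovery choose which one you take forward.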